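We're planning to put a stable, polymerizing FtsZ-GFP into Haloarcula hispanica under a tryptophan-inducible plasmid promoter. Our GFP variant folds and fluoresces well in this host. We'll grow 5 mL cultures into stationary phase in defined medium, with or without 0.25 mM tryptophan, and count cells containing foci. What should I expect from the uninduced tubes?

High salt often raises doubts about GFP folding, but your variant already works in this host.

What catches my eye is the use of a regulatory change to stand for absence. Such changes can leave enough activity to satisfy a sensitive assay. In worms, a promoter deletion preserves part of a neuron's calcium response that a true null loses, although whether residual expression explains this is unknown.

Your promoter could leak while growth no longer dilutes the product, and polymerization could make that trace visible. Your counts would then suggest that induction hardly matters.

I suspect you'll see many foci. In stationary Haloferax volcanii, uninduced FtsZ1 fusions form them as often as induced ones, but as several little spots about ten times dimmer. These clear after roughly 12 hours of regrowth, whereas continuous induction leaves single, bright, stubborn foci, probably aggregates.

To find out for Haloarcula, image both cultures and plasmid-free cells at one unsaturated exposure, measuring spot number, size and brightness. Dilute, then repeat every 6 hours until 18. Take your baseline once the dim spots clear, and ease off induction if the bright ones stay.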